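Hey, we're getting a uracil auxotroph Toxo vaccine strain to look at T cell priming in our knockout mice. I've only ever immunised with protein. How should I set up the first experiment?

I'd start with a single intraperitoneal dose in knockouts and wild-type littermates, and read T cell responses at day 8 to 10. The parasite invades cells but can't replicate without uracil, and needs no adjuvant. The big difference from protein is that it must be alive, so handling determines your effective dose.

1. Arrange animal and biosafety approval first. It's normally still handled at BSL-2, with particular care over needles, pregnancy and immunosuppression.

2. Ask which strain it is. OMP (ΔompdcΔup) needs far less uracil than cps1-1 and can multiply slowly without reverting, probably on host uracil. High doses can kill mice lacking T cells or IL-10. If you need strict non-replication, choose cps1-1. For an unfamiliar strain, compare parasites per vacuole with cps1-1 across a uracil dilution series.

3. Grow it in human foreskin fibroblasts with uracil, usually 200 to 300 µM, following the sender's protocol. Freeze early stocks, test for mycoplasma and exclude revertants by confirming that no plaques form without uracil.

4. Harvest freshly egressed tachyzoites, pass them through a 3 µm filter and wash in PBS. Inject within about an hour, alternating between genotypes because viability falls. Plaque the leftovers with uracil to check the viable dose.

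5. Give 100,000 parasites in 200 µl to five or six age- and sex-matched mice per genotype, with two or three PBS controls each. A million is also common, but may mask a partial defect. Monitor weight and set humane endpoints. If the knockouts are immunodeficient, first pilot your dose in a few for four weeks, since illness can appear after your readout.

6. Collect spleen and peritoneal cells, and count peritoneal parasites, since unequal burdens mean unequal antigen. On a B6 background, stain with the H-2Kb Tgd057 tetramer for CD8 cells and the I-Ab AS15 tetramer for CD4 cells, plus CD44, CD62L, KLRG1 and CD127. Report absolute numbers as well as frequencies.

7. Restimulate with the matching peptides for five hours with brefeldin A, then stain for IFN-gamma and TNF.

Order tetramers early, and rehearse on three wild-type mice before using precious knockouts. If tetramers are delayed, peptide restimulation alone gives a useful first answer.

If you see a defect, an OVA-expressing version with transferred, dye-labelled OT-I cells lets you examine early division and ask whether the problem lies in the host environment. Save boosting and memory measurements, at day 30 or later, for the next experiment.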